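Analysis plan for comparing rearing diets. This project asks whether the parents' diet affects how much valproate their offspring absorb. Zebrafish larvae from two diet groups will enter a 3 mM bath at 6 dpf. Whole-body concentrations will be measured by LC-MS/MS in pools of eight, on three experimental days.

We will compare groups separately at 5 min, 30 min, 1 h, 3 h, 8 h and 18 h. Overnight values alone cannot measure absorption, because changing uptake or elimination can lower internal levels in an unchanged bath.

For planning, we assume about 75 µM at 1 h and about 25 µM at both 5 min and 18 h, so matrix calibration will span 3–300 µM in tissue. Support for this pattern is mixed, and we will check it in each group. A plateau will be fitted only where concentrations visibly stabilize.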